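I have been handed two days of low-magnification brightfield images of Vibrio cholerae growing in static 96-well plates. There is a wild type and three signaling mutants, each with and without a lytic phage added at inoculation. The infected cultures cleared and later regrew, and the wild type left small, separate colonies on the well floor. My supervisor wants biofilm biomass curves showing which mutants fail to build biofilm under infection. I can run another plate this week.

After phage lysis, cells that make no matrix can still gather into large aggregates, which wild type may never form. My instinct is to threshold generously so that I miss nothing, but that could credit a defective mutant with plenty of biofilm.

So my extra plate needs a strain deleted for an essential matrix gene, such as vpsL, grown with and without phage beside the others for both days. Whatever it forms is what I must exclude. Uninfected wells may never reveal it.

I will invert the images, normalize local contrast, blur, apply one fixed threshold, and median-filter the mask. Then I will choose a maximum object area that rejects the null strain's aggregates while keeping mature wild-type colonies, and apply it everywhere. Biomass is the summed inverted intensity in the remaining mask. Aggregates get their own plot.

In wells withheld from tuning, the infected null should score near zero, and merged wild-type colonies should survive. If sizes overlap, I need matrix labeling. I will check the ranking with a reporter anyway, since my filter cannot prove a defect.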